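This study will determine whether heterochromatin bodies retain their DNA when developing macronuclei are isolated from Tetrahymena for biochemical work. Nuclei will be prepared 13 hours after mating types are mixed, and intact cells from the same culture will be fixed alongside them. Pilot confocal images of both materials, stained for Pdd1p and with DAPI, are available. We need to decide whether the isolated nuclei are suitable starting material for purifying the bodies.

The primary readout will be staining with a sequence-independent antibody to double-stranded DNA. Even in intact cells, these bodies are DAPI-dim yet antibody-bright and probably DNA-rich, so relying on DAPI could make us reject a good preparation. Because the discrepancy is unexplained, no alternative dye will be accepted without validation against the antibody.

Both materials will be co-stained with anti-Pdd1p from a second host, with permeabilization and antibody levels titrated until contrast plateaus. Pdd1p will define the bodies in single sections, within hole-filled nuclear masks. We will report R = (mean body signal − background) / (mean nucleoplasmic signal − background) for antibody and DAPI over matching regions. An antibody R above 1 in both materials will support retention, even when the DAPI R is below 1.

Specificity will require DNase sensitivity, RNase resistance and no signal when the anti-DNA antibody is withheld. Fluorescence in situ hybridization for an eliminated repeat, followed by Pdd1p staining, will independently test whether that DNA remains.

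This assay is not quantitatively validated, and isolation may alter antibody access, so we will not convert R into a fraction of DNA retained.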